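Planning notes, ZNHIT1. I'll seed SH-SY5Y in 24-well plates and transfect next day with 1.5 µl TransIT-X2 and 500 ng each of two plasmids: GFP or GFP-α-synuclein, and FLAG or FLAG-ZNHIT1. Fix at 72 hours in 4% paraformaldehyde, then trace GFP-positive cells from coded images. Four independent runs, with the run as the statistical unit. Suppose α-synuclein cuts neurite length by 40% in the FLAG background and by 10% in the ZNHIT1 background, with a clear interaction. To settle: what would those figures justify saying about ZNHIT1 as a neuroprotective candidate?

One alternative to protection is that FLAG-ZNHIT1 competes for expression and simply lowers the α-synuclein dose. If injury scales roughly with dose, going from a 40% to a 10% deficit would require about a fourfold drop. With total DNA matched and a small partner protein, modest differences are much likelier. Your α-synuclein is also GFP-tagged, so a drop that large should be evident in the traced cells at fixed exposure. Cells that missed the ZNHIT1 plasmid would tend to dilute the rescue.

ZNHIT1 might also lengthen neurites on its own, but your four groups account for that. General proportional growth would leave the deficit at 40%, and adding a fixed length would have to roughly quadruple control neurites to shrink it to 10%. Just confirm that the smaller deficit doesn't arise from ZNHIT1 shortening the GFP controls.

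Those figures would justify saying that ZNHIT1 overexpression substantially attenuates α-synuclein-induced neurite shortening in SH-SY5Y cells at 72 hours, removing about three quarters of the relative deficit. That makes it a reasonable neuroprotective candidate. Report absolute lengths and GFP intensity alongside the interaction. Claims about survival, mechanism or dopaminergic neurons would need further work, with primary midbrain cultures a sensible next step.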